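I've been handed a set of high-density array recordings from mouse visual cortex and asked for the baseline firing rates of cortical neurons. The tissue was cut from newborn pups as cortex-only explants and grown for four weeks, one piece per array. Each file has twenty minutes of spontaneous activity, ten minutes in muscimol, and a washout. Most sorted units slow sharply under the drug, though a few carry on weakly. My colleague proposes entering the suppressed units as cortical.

The natural first pass is to do just that, counting well-isolated, suppressed units as local and reporting their baseline rates. Could anything else be hiding among them?

In an intact animal it could. Thalamic axons there can lose something like 80% of their firing after cortical muscimol and be mistaken for local cells. I would then look for residual spikes beside silent neighbors and a slow, widespread second waveform peak, and confirm by silencing the thalamus. Labs disagree on that effect, so I would have to check it in the animal concerned.

These explants, however, contain only cortex and have grown alone for four weeks. Any thalamic fibers were severed from their cell bodies at dissection and have long since degenerated. Every neuron firing here is cortical, so my colleague's plan is sound.

1. I'll curate the clusters normally, checking noise, refractory violations and stability through the recording.

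2. I'll look for duplicates with cross-correlograms and spatial footprints, since a dense array can pick up one neuron at both its soma and its own axon.

3. I'll divide each unit's baseline spike count by 1,200 seconds to get the requested rate.

4. I'll calculate its rate once the muscimol effect has settled and divide that by baseline to describe the suppression.

5. I'll check for recovery during washout, which helps distinguish a drug response from a lost or dying cell.

6. I'll enter the suppressed units as cortical. The weakly persisting ones count as cortical too if they pass the same quality checks, and I'll note them as incompletely silenced.

7. I'll summarize the rates for each explant before combining them, because units in one piece of tissue are not independent, and I'll record which pup each piece came from.

Then I can send back the table with the labels as proposed.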